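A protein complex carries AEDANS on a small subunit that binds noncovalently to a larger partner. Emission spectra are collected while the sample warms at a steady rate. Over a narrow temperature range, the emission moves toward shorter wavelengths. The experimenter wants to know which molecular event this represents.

The usual reading is that the dye becomes buried in denatured protein, since dissociation should expose it and redden its emission. This assumes that a released subunit offers no shelter of its own.

Let B and F be the bound and free spectra at equal concentration. If a fraction f is released, the signals add:

I = (1 − f)B + fF.

With excitation at 365 nm, the ratio L = I450/I535 becomes

L = [(1 − f)B450 + fF450]/[(1 − f)B535 + fF535].

As f grows, L moves from B450/B535 toward F450/F535. The endpoints alone therefore set the direction. A labelled myosin essential light chain can be a few nanometres bluer when free, so its release raises L. Evidence for that direction is limited, so measure B and F yourself before heating.

If F is bluer, heat the free subunit alone to check that the step requires the complex. Then spin heated complex and look for labelled subunit remaining soluble without its partner. Agreement supports release. If B and F match, release alone cannot explain the step.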